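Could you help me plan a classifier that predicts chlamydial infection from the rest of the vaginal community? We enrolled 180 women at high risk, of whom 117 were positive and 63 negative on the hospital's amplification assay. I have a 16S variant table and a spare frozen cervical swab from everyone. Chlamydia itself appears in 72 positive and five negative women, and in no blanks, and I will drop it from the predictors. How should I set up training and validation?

Ordinarily you would train on the hospital's labels, but that probably leaves infected women among your controls. The assay's excellent detection limit applies only to what its swab collected. At your prevalence, 95% sensitivity would leave roughly five infections among 63 negatives, so most of your five women with reads may well be infected.

First run replicate chlamydia-specific qPCR on their spare swabs, alongside blanks and women negative by both methods. If those controls stay clean, relabel confirmed cases as infected. Then drop Chlamydia, build stratified cross-validation folds, and train. Repeat with the original labels for comparison.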